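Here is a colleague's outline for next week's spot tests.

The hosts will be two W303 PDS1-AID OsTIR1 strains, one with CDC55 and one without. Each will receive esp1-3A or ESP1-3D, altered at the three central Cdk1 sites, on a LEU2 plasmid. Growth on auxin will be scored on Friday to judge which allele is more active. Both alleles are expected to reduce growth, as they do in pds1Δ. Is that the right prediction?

Review: The prediction is right for 3D but wrong for 3A in the CDC55 host. At 25°C, expect 3D to worsen that strain's growth and 3A to restore it partly. Expect no 3A rescue in cdc55Δ. The degron cells are sick from excess separase activity, and treating them as nulls in need of separase would make the rescuing allele look like the stronger one.

The essential addition is a comparison of centromeric wild-type ESP1 with empty vector in each host. Grow all transformants without leucine, then spot ten-fold series on selective plates at 25°C, with and without 500 µM indole-3-acetic acid. Score the mutants against wild-type ESP1 within each host.

A host that ignores extra ESP1 supports no activity call, and one that is rescued by it probably has too little separase and needs a different reading. Wherever extra ESP1 reduces growth on auxin alone, record improvement as probably lower activity and deterioration as probably higher activity. Add those two rows and go ahead.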